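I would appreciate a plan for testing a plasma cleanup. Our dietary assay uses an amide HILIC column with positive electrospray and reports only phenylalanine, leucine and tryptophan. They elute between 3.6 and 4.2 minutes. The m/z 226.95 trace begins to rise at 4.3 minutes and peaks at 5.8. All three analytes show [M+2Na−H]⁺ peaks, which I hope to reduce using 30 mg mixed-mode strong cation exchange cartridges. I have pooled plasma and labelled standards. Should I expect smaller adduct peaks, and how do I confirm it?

Yes, smaller peaks are the reasonable expectation. Desalting can enlarge sodium adduct peaks when polar amino acids elute behind the sodium apex, probably because lifting heavy suppression outweighs the loss of sodium. Your three analytes are among the least polar amino acids and elute ahead of the band. They have little sodium suppression to be relieved of, so go ahead with an ordinary paired comparison.

1. Divide the pool into matched aliquots. Precipitate each 100 µL aliquot with 300 µL of cold acetonitrile and centrifuge.
2. Set half the supernatants aside as controls. Pass the others through conditioned cartridges and keep the flow-through.
3. Elute with 500 µL of methanol followed by 500 µL of 1:1 methanol and water, each containing 0.0125% ammonium hydroxide. Avoid concentrated ammonium buffer, which would release the sodium.
4. Pool the three fractions from each cartridge. Dry these and the controls, and reconstitute each in 100 µL of 90% acetonitrile.
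5. Take water through the same procedure as an extraction blank. Cartridge plasticizers can suppress early peaks such as yours.
6. Inject the extracts in alternating order and confirm that m/z 226.95 has fallen.
7. For each analyte, divide the desalted area by the control area, treating [M+2Na−H]⁺ and [M+H]⁺ separately.
8. Check recovery by comparing labelled standards spiked before and after the cartridge.
9. Run eight spiked levels to check linearity, requiring at least five within ±15% of nominal.

If the adduct areas fall while the protonated areas hold or improve, read that as reduced adduct formation. If both fall, look at recovery and the extraction blank. The drop may be modest, since traces of sodium also come from solvents and glassware. Keep the cartridge step only if the improvement justifies the extra handling.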